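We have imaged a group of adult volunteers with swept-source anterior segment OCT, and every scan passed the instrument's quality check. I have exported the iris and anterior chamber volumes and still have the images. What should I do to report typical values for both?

Correct the outlines before summarizing anything. Automatic tracing often cuts off the iris root and pupil margin even in good images, leaving iris volume about 7-10% too low, while the chamber reads only about 1% high. On each slice, extend the iris outward to the ciliary body junction and inward to the pupil edge, then recompute. Adding 3-3.5 µL gives a rough iris estimate if your software and subjects are comparable to the CASIA SS-1000 in older adults. Otherwise, retrace a subset and use its mean difference as your offset.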